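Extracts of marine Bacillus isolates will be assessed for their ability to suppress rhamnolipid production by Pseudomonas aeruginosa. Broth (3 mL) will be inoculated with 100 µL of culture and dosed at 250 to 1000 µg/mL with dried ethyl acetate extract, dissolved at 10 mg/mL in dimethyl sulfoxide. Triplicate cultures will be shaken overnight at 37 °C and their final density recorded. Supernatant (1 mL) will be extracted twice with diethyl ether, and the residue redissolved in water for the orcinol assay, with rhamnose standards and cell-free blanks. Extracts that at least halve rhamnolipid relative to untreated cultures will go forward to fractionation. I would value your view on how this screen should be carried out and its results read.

Consider what a Pseudomonas cell meets at dosing. Reaching 250 to 1000 µg/mL from a 10 mg/mL stock takes roughly 75 to 300 µL per tube, so the cell is also bathed in about 2.5 to 10% DMSO. Within minutes the solvent crosses its membranes, and it stays all night. At the top dose, the cell will probably divide slowly and reach quorum late, if at all. At lower doses it may grow well, but a few percent DMSO can still dampen quorum-controlled products, including rhamnolipid. Its untreated counterpart experiences none of this.

Could the solvent alone halve production? That is likely at the top dose and plausible lower down. It also rises in step with the extract, mimicking a dose response. Final density would reveal gross inhibition but could miss delayed growth or suppressed signalling, and cell-free blanks show neither.

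As written, the screen is likely to pass inactive extracts. Make stocks at 100 to 200 mg/mL, if soluble, and hold DMSO at the same level, no more than 1%, in every tube. Alternatively, dry the extract into the tubes from a volatile solvent. Advance extracts that halve rhamnolipid per unit density against a matched solvent control while leaving growth essentially unchanged.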